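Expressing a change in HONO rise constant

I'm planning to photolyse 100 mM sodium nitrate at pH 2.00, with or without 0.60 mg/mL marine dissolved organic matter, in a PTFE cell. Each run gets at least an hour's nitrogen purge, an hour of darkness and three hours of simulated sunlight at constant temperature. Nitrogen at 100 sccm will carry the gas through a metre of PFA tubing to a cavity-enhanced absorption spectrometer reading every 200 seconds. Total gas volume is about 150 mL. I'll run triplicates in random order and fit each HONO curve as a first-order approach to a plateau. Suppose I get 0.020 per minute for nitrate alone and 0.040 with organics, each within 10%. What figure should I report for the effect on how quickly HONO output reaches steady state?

HONO can adsorb reversibly to surfaces, so the first thing to consider is whether the rise reflects the solution or the journey to the spectrometer. Your constants correspond to time constants of 50 minutes for nitrate alone and 25 minutes with organics. To create that gap, the line would have to hold HONO back for tens of minutes, and do so differently for the two solutions.

That is implausible here. Flushing 150 mL at 100 sccm takes about 1.5 minutes per volume, and gas crosses a metre of ordinary narrow tubing in seconds. PFA retains little HONO, and both conditions share the same line, so a modest lag would, if anything, slightly shrink the difference. The purge and random run order keep carryover from favouring either condition. Reading every 200 seconds gives seven or eight points per time constant for the faster curve, and three hours takes the slower one to about 97% of its plateau, so both fits are well constrained.

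Report that the organic matter doubles the observed first-order rise constant, from 0.020 to 0.040 per minute. Treating the two 10% uncertainties as independent gives a ratio of about 2.0 ± 0.3. Equivalently, the time for HONO output to reach half its steady-state value falls from about 35 to 17 minutes, and the time to reach 95% falls from about 150 to 75 minutes.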